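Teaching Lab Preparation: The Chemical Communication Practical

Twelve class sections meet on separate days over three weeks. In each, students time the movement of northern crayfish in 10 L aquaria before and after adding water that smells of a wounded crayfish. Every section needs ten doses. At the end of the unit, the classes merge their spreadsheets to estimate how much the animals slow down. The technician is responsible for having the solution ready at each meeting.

1. Prepare everything in one sitting from three donors of mixed sex. A donor per class would quadruple the deaths and make sections harder to compare.
2. Chill the animals for ten minutes, then kill them by splitting them lengthwise along the midline. Omit anesthetics, which could contaminate the solution.
3. Transect both claw palms and three abdominal joints. Wash each wound face with 10 mL of water, then filter and combine the washings to even out donor differences.
4. Immediately freeze fifteen 20 mL tubes at −20°C. Frozen rinse works for around a month, which covers the unit.
5. Before class, thaw one tube and dilute it to 200 mL, since full strength is needlessly potent. Allow 20 mL per aquarium.
6. Discard leftovers after 3.5 hours, because thawed cue may decay and refreezing is untested.
7. Try a spare tube against water beforehand, as some labs report poor results after freezing. With food odor added before both observations, cue should cause the greater proportional slowdown. Have every class run water controls to catch fading.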